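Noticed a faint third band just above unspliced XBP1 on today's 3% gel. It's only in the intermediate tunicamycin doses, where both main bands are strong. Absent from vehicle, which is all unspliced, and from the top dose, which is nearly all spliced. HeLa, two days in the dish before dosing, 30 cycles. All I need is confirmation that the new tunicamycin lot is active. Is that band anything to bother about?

No, it's almost certainly a heteroduplex, with one spliced and one unspliced strand annealed together during the late PCR cycles. The unpaired 26-nucleotide loop slows it on the gel, and it needs both products to form, which is why you only see it at intermediate doses.

Going from unspliced in vehicle to nearly all spliced at the top dose confirms that your new lot is active, so there's no need to repeat anything.

- For today's record, label it as a presumed hybrid band and note the lot number and lowest dose giving near-complete splicing.
- If you ever want a cleaner picture, dilute the product tenfold into fresh PCR mix and run three more cycles, which should reduce the band.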